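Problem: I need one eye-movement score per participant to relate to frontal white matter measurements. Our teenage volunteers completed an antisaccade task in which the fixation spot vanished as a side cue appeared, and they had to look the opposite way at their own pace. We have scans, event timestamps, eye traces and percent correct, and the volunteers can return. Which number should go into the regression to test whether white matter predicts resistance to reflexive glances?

Diagnosis: Percent correct blends capture by the cue, lapses of the rule and response timing. White matter could predict it merely because some teenagers wait longer.

Fix: Plot each person's accuracy against processing time, meaning saccade onset minus cue onset. In self-paced tasks like yours, reflex-like errors often arrive at 160–250 ms, but latency alone cannot establish their cause. If early responses are scarce, you can estimate only the plateau.

In that case, retest with fixation offset as the go signal, the cue following 0–350 ms later, and a deadline 450 ms after offset. Collect several thousand trials each and keep the guesses. Calculate correct / (correct + errors) in sliding 30 ms bins, then fit a curve that allows a dip below chance near 100 ms.

Enter the time of recovery to 75% correct in your regression, with its bootstrapped uncertainty. Estimate lapses separately as one minus plateau accuracy.

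Check: Findings vary between labs, so confirm that your curves dip and level off. Extend the deadline if they are still climbing.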